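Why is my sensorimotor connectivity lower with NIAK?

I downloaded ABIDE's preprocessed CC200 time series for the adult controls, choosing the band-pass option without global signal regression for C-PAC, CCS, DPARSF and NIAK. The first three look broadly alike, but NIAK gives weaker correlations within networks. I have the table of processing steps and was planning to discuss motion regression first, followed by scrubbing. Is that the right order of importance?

Best answer: A ranking from that table would wrongly treat filtering as constant. ABIDE's "filtered" NIAK series are the same as its unfiltered series, whereas the other three really are band-passed. Your comparison therefore mixes pipeline with filtering. Verify this on your download first, since the fault concerns a release and does not show that NIAK always skips the step.

1. Fetch both filter variants for all four pipelines, keeping subjects, atlas and global signal option fixed. For each subject, compute max(abs(filtered − unfiltered)) over all regions and time points. Zero means that the option changed nothing.

2. Plot power spectra using each site's repetition time. This tells you whether identical files are both filtered or both unfiltered. Look for strong attenuation above 0.1 Hz. Low power below 0.01 Hz is weak evidence, since drift removal also causes it.

3. Put everything on equal terms by using the unfiltered files throughout or running one filter of your own over them.

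4. Convert correlations with z = arctanh(r). For each subject and network, calculate the pipeline gap before and after matching. The change estimates what the mismatch contributed. If you model individual edges, include pipeline, filter and their interaction, with random intercepts for site and subject within site. Refit without NIAK, whose duplicates dilute the filter effect and create a false interaction.

5. Subtract mean between-network correlation from mean within-network correlation. If that is near zero, check region order and alignment before interpreting it.

Expect missing filtering to blur networks slightly and shift z by a few hundredths. That guide rests on limited evidence, so prefer your own estimate from step 4. A large gap will probably mostly remain.

Lead your discussion with the verified mismatch and its contribution. Motion regression, scrubbing, slice timing, smoothing and registration remain untested explanations until you vary them individually.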